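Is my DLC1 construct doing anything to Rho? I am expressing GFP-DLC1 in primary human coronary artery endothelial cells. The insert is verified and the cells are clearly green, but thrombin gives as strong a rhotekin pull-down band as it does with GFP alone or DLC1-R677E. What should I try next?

Most people would raise expression and repeat the pull-down. However, DLC1 can suppress endothelial Rho at the basal membrane while the cellular total stays high, so you risk a false negative.

Instead, add the relocation sensor dT-2xrGBD, which binds endogenous active Rho, to your three groups. Film the basal surface by total internal reflection fluorescence every 10 seconds, starting 3 minutes before thrombin and ending 12 minutes after. Subtract background and normalize each cell's footprint intensity to its baseline. Inhibition appears as a flattened wild-type curve around 2 minutes, while both controls rise.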